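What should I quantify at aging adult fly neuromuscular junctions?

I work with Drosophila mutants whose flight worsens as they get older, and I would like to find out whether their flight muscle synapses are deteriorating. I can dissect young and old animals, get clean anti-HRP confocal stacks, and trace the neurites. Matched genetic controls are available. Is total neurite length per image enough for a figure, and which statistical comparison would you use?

Score the percentage of boutons that still carry Synapsin and dPak. That reveals decline much more consistently than length does. Anti-HRP outlines the neuron even where synaptic proteins have gone, and old flight-impaired mutants frequently have arbors as long as or longer than young ones. Shortening also happens, depending on the background and the kind of perturbation, so length cannot settle your question.

Co-stain all three labels at both ages, and sample a fixed volume of the same muscle fiber. Hide the marker channels while you identify boutons in HRP, or you will overlook the very boutons that have emptied. Then apply thresholds taken from young controls. For each animal and marker, divide positive boutons by total boutons and multiply by 100.

For statistics, test the genotype-by-age interaction against each mutant's own background. You are looking for marker loss beyond that of normal aging. Keep length as a secondary panel with a two-sided test, and show flight at both ages, since losing markers does not by itself prove that a junction has stopped working.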